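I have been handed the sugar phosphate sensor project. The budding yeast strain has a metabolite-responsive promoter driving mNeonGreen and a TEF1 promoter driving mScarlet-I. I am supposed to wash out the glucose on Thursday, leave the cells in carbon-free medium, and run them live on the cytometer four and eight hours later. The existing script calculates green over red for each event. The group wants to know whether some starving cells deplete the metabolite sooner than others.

A quick run could make me label acidic cells as depleted. Without glucose, only some cells acidify strongly, and their mNeonGreen fades while mScarlet-I holds, however alike the quoted pKa values look. I could get two peaks from identical promoter activity.

I need to postpone Thursday's run, rebuild the sensor with mScarlet-I as its output and only red protein, and recheck its response. For unbudded singlets, I will divide red height by forward-scatter height. Before trusting any split, I will confirm that a starved constitutive red control gives one peak that way.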